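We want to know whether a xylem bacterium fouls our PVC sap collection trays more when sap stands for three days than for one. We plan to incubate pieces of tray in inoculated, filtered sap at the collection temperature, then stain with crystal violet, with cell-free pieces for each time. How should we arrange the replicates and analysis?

Sap residue might take up dye as the days pass, but your time-matched blanks account for that. You are also putting an organism on a material unlike its natural home, which can understate how well it attaches. Xylem bacteria may form far less biofilm in sap on bare PVC than they are capable of, probably because there is no vessel wall. That misleads only when the plastic is meant to represent the plant. Your question concerns the trays, so weak attachment to them would be a correct answer.

Use the pieces as they are. Start at least three independent cultures, each with separate pieces for both times. Elute in equal volumes of 95% ethanol, read at 590 nm, subtract the blanks, and compare the times within each culture.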